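Solids that we call inert can hold on to dissolved molecules. Take nitrocellulose, which is supposed to catch RNA crosslinked to protein and let free RNA through. Some products keep free RNA too, for unknown reasons, and the bound signal reads high.

Or take beads that hold vesicles while electric pulses drive RNA inside. The beads adsorb RNA themselves, and some survives washing and nuclease to be counted as cargo. Both times, material stays without the intended link.

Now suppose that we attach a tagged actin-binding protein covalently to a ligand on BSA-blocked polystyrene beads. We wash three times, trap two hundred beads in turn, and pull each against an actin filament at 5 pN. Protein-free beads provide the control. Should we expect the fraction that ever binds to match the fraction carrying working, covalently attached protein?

Again we're trusting a support to retain things by one route only, when anything retained otherwise also gives signal. Our stray RNA is adsorbed protein, so the fraction may read high. Blocking helps with the vesicle beads, but here even blocked beads can bind once and fall silent, probably because pulling tears that protein off.

How often? You have to measure it. Omit only the ligand, add the full fusion protein, and wash and assay as usual. Then count a bead as active only after two separate loaded events, a test those mock beads should almost never pass. Report the one-timers separately, and leave out their lifetimes.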